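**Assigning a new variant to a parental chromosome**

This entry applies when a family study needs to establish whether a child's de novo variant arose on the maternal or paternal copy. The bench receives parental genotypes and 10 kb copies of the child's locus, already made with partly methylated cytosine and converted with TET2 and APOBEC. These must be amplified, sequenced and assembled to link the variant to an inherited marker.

1. Include 5-methyl-dCTP again when amplifying. Parental assignment needs full-length molecules, and this addition can rescue long converted templates that fail with standard nucleotides.
2. Begin with 100 µM alongside 100 µM dCTP and 200 µM of every other dNTP. Both cytosine forms pair with G, which preserves the identifying marks.
3. Use a long-range polymerase that accepts the analog and reads uracil, because conversion leaves uracil in the template.
4. Compare with a standard-dNTP reaction on a gel before sequencing, because support for this fix is limited.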